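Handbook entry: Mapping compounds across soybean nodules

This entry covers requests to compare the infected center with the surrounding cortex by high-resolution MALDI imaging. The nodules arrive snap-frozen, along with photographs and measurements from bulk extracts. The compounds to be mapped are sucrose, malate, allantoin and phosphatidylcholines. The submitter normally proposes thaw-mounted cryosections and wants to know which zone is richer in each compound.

Frozen nodule sections can fail when N-glycans must be released enzymatically from proteins. That work defaults to formalin and paraffin, with slides dried straight after acidic retrieval to suit PNGase H+. These targets are free metabolites and lipids, so proceed with cryosections as proposed.

1. Keep the nodules frozen and unfixed, because fixation baths and embedding solvents would extract the targets.
2. Section them in the cryostat and thaw-mount comparison samples on one conductive slide, which limits batch differences.
3. Dry the slide promptly without washing it, since soluble compounds move in water.
4. Apply the usual matrix for each compound class. No retrieval or digestion is required, because nothing needs releasing from protein.
5. Acquire in the appropriate polarity, typically negative for malate and positive for phosphatidylcholines. Pixels of 50 µm will separate the zones.
6. Inspect a trial section for clear tissue signal and empty cracks before running the rest. Labs have mixed results with tissue preparations, so confirm that this one suits your material.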